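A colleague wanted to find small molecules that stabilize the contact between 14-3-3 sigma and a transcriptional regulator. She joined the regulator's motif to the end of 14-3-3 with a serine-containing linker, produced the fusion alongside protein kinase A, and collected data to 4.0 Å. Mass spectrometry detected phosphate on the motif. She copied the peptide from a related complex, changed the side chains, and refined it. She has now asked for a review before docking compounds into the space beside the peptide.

Copying a related complex is customary, but it fixes register and direction without testing either. Protein kinase A may also phosphorylate a linker serine lying just ahead of the motif's arginines. That segment could fill the groove backwards, putting phosphate in the same pocket while giving her docking site a different wall. Her spectrum shows that the motif is modified, which does not prove that it is bound.

She should remove the peptide, recalculate maps, and trace each groove's density back to a conserved C-terminal tryptophan, searching symmetry mates too. Counting residues along that path matters most. A site n residues beyond the tryptophan can lie at most about 3.5 × n Å away, but proximity alone cannot exclude a looping tether. A continuous path too short for the intended residue count points to the linker. She should refine every feasible serine or threonine in both directions under identical settings, comparing omit density, connectivity and bulky side chains.

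Reversal is only thinly documented, so her model may survive. If it remains ambiguous, docking should wait for a construct with glycine or alanine replacing the linker serines.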